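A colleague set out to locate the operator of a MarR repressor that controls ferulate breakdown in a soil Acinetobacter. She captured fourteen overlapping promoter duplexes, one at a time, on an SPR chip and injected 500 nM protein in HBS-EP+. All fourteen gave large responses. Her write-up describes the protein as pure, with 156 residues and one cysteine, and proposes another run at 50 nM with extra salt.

Dilution and salt are the usual remedies for indiscriminate binding, but neither breaks a disulfide. One cysteine per monomer may link dimers into heavy multimers whose signal buries the operator, and HBS-EP+ contains no reductant. She should first pre-reduce the protein and repeat the screen with fresh 1 mM DTT in the running and dilution buffers, changing nothing else. Evidence for this effect is limited to one protein, so the repeat is her check. If only a few probes still bind, oxidation was probably responsible. Next time, DTT belongs in the first run.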